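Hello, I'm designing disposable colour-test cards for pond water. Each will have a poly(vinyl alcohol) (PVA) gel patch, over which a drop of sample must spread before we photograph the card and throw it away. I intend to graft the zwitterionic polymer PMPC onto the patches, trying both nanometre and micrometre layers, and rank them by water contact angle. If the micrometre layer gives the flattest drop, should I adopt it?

Yes, adopt the micrometre layer on that reading. Thick PMPC gives excellent wetting on PVA, whereas a nanometre layer barely changes it.

Ranking by contact angle goes wrong when the aim is to avoid scarring. In the mouse abdominal cavity, PVA with the perfectly wetting thick layer develops capsules several times thicker than bare PVA does. Your patches will meet only pond water before disposal, so there is no host to scar, and the angle measures exactly what you need. Rank the patches as planned and make your cards with the best wetter.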